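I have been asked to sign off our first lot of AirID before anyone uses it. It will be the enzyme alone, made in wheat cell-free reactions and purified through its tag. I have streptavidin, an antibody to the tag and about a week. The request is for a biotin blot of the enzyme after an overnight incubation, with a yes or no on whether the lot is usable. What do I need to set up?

First I need a different pass criterion. Wheat-made, unfused AirID stays blank on that blot even when it works, so I could end up rejecting a good lot. Is it short of exposed lysines, or slow to release activated biotin? That is unresolved, and my plan is the same either way.

What I really need is a substrate bearing the BirA acceptor peptide. GST-AviTag should separate from AirID, provided I get a stock that is not already biotinylated.

I will begin with 2 µM enzyme and 1 µM substrate in 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride, for 30 minutes at 37 °C. That is very little ATP, suited to radiolabel work, so I will raise it if I see little or nothing. One tube gets no enzyme. I can run the requested enzyme-only tube alongside, sample everything before and after, and probe for both biotin and the tag.

Then I read the lanes. Signal in the no-enzyme tube is background that I must sort out first. New biotin on the substrate alone means the enzyme is active and I can ignore its missing band, though I will not have explained it. No labelling anywhere sends me back to expression, reagents and detection.

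Wild-type BirA would pass too, so I still need evidence of proximity labelling. One serviceable option, not proven better than others, is AirID-p53 with GST-MDM2. I want the GST because untagged MDM2 runs too near the labelled fusion. I will mix 5 µL of each cell-free product for an hour at 26 °C, then label for three hours with 500 nM biotin in 15 µL. I am looking for an MDM2 band, with unfused AirID and a non-interacting protein as controls, remembering that real partners sometimes escape labelling.

If the lot labels GST-AviTag, I will sign it off as catalytically active and start the p53 test.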